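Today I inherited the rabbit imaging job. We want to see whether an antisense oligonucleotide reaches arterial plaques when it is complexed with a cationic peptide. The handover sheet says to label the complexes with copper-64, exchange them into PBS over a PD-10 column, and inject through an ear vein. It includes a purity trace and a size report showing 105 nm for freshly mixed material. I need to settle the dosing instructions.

That size was measured before the column. Desalting into PBS can aggregate electrostatic complexes, so injecting the pool directly could put micron-sized clumps in the rabbit's lungs. I will run it through sterile 0.22 µm PVDF, allow for losing about a fifth, and assay what passes. Volume then equals dose per kilogram × rabbit mass ÷ filtrate concentration. Since I am borrowing from one siRNA platform, I will first use nonradioactive copper to check recovery, cargo retention and a single size peak well below the pore size.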